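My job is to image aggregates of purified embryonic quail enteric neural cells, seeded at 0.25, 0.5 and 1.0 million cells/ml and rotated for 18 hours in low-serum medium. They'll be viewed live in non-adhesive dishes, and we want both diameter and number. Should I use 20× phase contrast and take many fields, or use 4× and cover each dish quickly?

Most people would worry about aggregates attaching and spreading during the slower session, but the dishes are non-adhesive. More important is that one optical setting must serve a fourfold range of input. It's tempting to assume that extra material makes objects at least as large. Yet clusters that don't readily merge can come out smaller, probably because so many start that they run out of material.

Here the top density will give the smallest objects. At 4× I risk dismissing them as debris, which would inflate mean diameter, lower the count and flatten the very trend we're measuring.

Although these aggregates limit their own growth, their diameter is only steady from about 0.17 to 0.5 million cells/ml. At 1.0 million it falls, so numbers should more than double over that last step. I'll start at 20× and confirm that it resolves the smallest aggregates in the densest sample. To set the number of sizing fields, I'll divide 50 by a pilot count per field at 0.25 million. For totals, I'll tile each whole sample.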